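In Cas9-targeted nanopore sequencing of repeats in amplified human cDNA, dephosphorylation alone leaves over half the pores occupied by adapter and under a tenth reading strands. Blocking 3′ ends with terminal transferase and ddGTP before cutting nearly eliminates this adapter occupancy, and protease digestion after cutting raises yield about fourfold. The usual protocol of dephosphorylating, cutting and ligating omits both steps and gives about fortyfold lower yield early in the run.

The likely explanation is that 3′ hydroxyls on dephosphorylated cDNA still ligate to adapters, while bound Cas9 shields the cut ends you want to sequence. By default, add both steps, which take about three hours and one extra cleanup.

1. Incubate 2 µg of cDNA with 20 U terminal transferase (TdT), 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of 1× TdT buffer at 37 °C for two hours. Heat at 75 °C for 20 minutes, then bead-purify into 24 µL of water.
2. Dephosphorylate with 3 µL each of Quick CIP and 10× CutSmart buffer at 37 °C for 30 minutes, then inactivate at 80 °C for five minutes.
3. Cut with 10 pmol of Cas9-guide complex at 37 °C for 15 minutes.
4. Digest with 1.5 µL of thermolabile protease (Qiagen 19155) at 56 °C for 10 minutes, then inactivate it at 70 °C for 15 minutes.
5. Add dA tails with 5 U Taq polymerase and 1 µL of 10 mM dATP at 72 °C for five minutes. Ligate adapters and clean up with 0.4× beads and Short Fragment Buffer.

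Expect early yield close to that of untargeted cDNA libraries, which need neither addition. A modest strand imbalance remains. About 70% of reads start with a target repeat, and nearly 90% contain one.

The protocol works on cDNA from several human cell lines with guides against Alu and L1 repeats on R9.4.1 flow cells. Its benefit is unproven for other targets, genomic DNA, unamplified cDNA or newer chemistries. In those cases, inspect pore states from the first 30 minutes of a dephosphorylation-only run, using an existing report if you have one. If adapters fill a large share of the pores, try the full protocol first. If adapter occupancy is low, skip blocking, compare barcoded aliquots with and without protease in one pooled run, and keep the digestion if it raises yield.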